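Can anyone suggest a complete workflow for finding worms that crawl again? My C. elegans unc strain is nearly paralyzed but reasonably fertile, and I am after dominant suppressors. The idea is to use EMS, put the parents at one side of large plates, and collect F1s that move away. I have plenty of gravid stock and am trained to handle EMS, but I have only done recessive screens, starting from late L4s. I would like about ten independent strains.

**Best answer:** The change that matters most is to mutagenize at about L2. A guanine ethylated by EMS may not mispair until several replications later. With late L4s, and especially adults, this can be inside the F1 embryo. You then pick a crawler whose germline may lack the suppressor. In young larvae, mutations have time to become fixed while the parent's germ cells multiply.

1. Bleach your stock, hatch the eggs overnight without food, and feed the arrested L1s together.
2. Wait until L2, roughly 16–24 hours at 20°C for wild type. The larvae should be about a third of adult length, without the pale vulval crescent of an L4. If your strain is slow, time its first molt on a spare plate, watching for pumping to pause since it hardly moves anyway. L1 through L3 will do, but exclude even eggless adults.
3. Apply your usual EMS treatment, wash, and distribute the larvae over many plates.
4. Collect crawlers repeatedly throughout the brood. Single several from each positive plate because some will be sterile, but regard only one line per plate as independent.
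5. Inspect every F2 brood. About three-quarters should crawl if the candidate was heterozygous. If all crawl, you may have a homozygote, so do not assume contamination. If none do, the candidate was probably mosaic.
6. Divide transmitting candidates by fertile candidates, and treat earlier next time if the fraction is low. Judge batches by independent heritable lines per treated parent.

Don't let jackpots put you off. Instant fixation in one of an L1's two germ cells would affect a quarter of its brood, but delayed fixation usually leaves only a few mutant siblings. Treating L1s can cost about a third of the brood, however.

The evidence is limited. It is clear against adults, weaker against L4s, and only suggestive for L2 over L1 or L3, so use step 6 to check your own strain. Keep using L4s for your recessive F2 screens.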